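A ratio misleads when its reference changes along with the thing being tested.

Yeast geneticists score DNA repair by dividing colonies from cut DNA by colonies from an intact circle. Circles carrying chromosome-end repeats can fail in one mutant, probably because the repeats hinder their upkeep, so repair looks better than it is.

Virologists may divide entry into cells by entry through a supposedly universal coat protein. Some cells resist that protein, probably by blocking its particular route, and the other scores are inflated. In both cases the control has a response of its own.

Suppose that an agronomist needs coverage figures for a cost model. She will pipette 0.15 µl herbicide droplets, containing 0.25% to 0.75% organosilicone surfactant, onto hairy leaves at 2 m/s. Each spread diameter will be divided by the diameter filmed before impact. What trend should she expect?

Her reference is also measured under each treatment. Concentration corresponds to the mutant or cell type, and filmed diameter to the control, but this reference rises. Pipetted surfactant droplets can carry air bubbles, more often at higher concentrations. One that is half air scores 21% too low, so her curve may fall while coverage grows, making useful surfactant look like wasted money.

Her model needs wetted area, measured directly at equal liquid volume and at a common time after settling. She should inspect the pre-impact frames for bubbles, and calculate any normalising diameter from the volume as (6V/π)^(1/3), here 0.660 mm.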